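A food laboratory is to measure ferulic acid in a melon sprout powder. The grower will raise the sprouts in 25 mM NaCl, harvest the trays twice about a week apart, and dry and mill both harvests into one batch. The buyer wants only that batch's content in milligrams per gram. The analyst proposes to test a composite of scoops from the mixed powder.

**1. When does combining melon harvests mislead?**

It can mislead when you want to know how salt changes sprout chemistry. Early and late sprouts differ severalfold in phenolic acids, and salt can change their proportions.

**2. Does that affect this buyer's figure?**

No. The buyer needs the content of the blend, and a representative composite already contains both harvests in the proportions being sold.

**3. What should the analyst do?**

The analyst should proceed as proposed: take scoops throughout the batch, homogenize them, assay replicate portions and report the ferulic acid content.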